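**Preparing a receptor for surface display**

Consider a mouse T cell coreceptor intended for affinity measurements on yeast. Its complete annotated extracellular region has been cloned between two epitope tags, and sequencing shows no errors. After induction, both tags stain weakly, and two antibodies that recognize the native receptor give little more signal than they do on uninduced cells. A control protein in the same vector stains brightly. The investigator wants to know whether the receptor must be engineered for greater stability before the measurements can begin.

These observations cannot yet be assigned to an unstable fold. An extracellular annotation follows membrane topology and may include a short hydrophobic stretch beyond the folded domain. Such a stretch, like a leftover native signal peptide, can sharply reduce both tags and all but abolish conformational binding. The likely explanation is aggregation and retention of the entire fusion, which would account for the loss of even the upstream tag. The mechanism is unproven and the evidence comes from one protein, so each target needs its own comparison.

Begin by examining both ends against a known or predicted structure. Leave out the native signal peptide, since the vector has one, and mark hydrophobic residues outside the fold. Exon junctions are useful candidate boundaries. Never remove part of the fold, a structural cysteine or a required epitope.

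Next, construct versions containing and lacking each marked segment, and induce each on three independent occasions. Adjust voltages using the bright control. Measure the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibodies for folding. For every stain, calculate:

Relative signal = geometric mean of test construct / geometric mean of trimmed construct

Values well below one for both tags show impaired display. Antibody values that are lower still suggest impaired folding too, whereas a drop confined to the C-terminal tag points to truncation. Validate the antibodies by holding cells at temperatures from about 45 to 75 °C for ten minutes, cooling them, and confirming that binding declines. Proceed with whichever construct binds and displays best.

Trimming may restore display while leaving binding weak. Stability engineering is then justified. Introduce about three nucleotide changes per gene into the trimmed construct and sort on conformational binding relative to display. Verify the selected variants using an antibody withheld from sorting, a thermal denaturation curve, and size-exclusion chromatography of soluble protein.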